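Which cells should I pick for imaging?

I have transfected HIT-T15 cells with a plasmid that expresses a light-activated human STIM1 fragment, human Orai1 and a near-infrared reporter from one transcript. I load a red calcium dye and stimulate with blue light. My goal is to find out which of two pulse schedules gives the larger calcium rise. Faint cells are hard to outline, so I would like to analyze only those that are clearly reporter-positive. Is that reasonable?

Best answer: Yes, go ahead with an ordinary reporter threshold.

Favoring bright cells can mislead you when a STIM1 actuator has to work through whatever Orai the cell already makes. In a β-cell line, responses can then shrink as expression rises, so the easiest cells to see may be the poorest responders. Your plasmid, however, makes human Orai1 from the same transcript as the human actuator. Cells with more actuator also get more of the matching channel, which makes responses largely independent of brightness. Leaving out the faint cells should therefore cost you little.

Set the threshold using untransfected cells as a reference, and apply it to both pulse schedules before looking at the calcium traces. Subtract background, take F0 from frames recorded before any blue light, and calculate (F − F0)/F0 at the same time in every cell, starting with about 100 seconds. Keep nonresponders that pass your threshold. Average within each dish, then compare the schedules across independent transfections, with your usual unilluminated control.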